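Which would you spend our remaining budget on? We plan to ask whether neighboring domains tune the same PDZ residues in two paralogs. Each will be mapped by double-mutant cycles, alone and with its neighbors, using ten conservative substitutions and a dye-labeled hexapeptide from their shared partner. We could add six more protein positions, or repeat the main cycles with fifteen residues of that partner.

Every comparison you describe rests on one shortened ligand. The ligand helps determine a coupling just as the protein does, so wider coverage would leave any dependence on it hidden.

You might announce conserved tuning by neighboring domains that exists only in hexapeptide complexes. For reasons still unknown, strong distal couplings can drop out with a longer peptide of much the same affinity. How general this is remains unclear.

Buy the longer peptide and its matching mutant. For each paralog, repeat the cycles you mean to discuss, plus a few near-zero controls, both with and without the neighbors. Work out how much the neighbors shift each coupling at each length, with propagated errors. Base your argument for conservation on shifts that remain with both peptides.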